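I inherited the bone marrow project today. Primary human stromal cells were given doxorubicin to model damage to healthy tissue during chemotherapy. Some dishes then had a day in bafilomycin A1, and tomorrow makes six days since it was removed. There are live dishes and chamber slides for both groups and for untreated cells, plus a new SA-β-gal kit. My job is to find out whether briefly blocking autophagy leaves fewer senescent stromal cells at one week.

The natural first move is to open the kit and count blue cells. But it detects a lysosomal enzyme, and bafilomycin can nearly erase that signal even a week after removal. I could get a pale dish full of arrested cells and call it a success. Requiring blue staining plus p21 would fail for the same reason.

I'll start a 24-hour EdU label tomorrow, then image p21 and cell area. My definition will be no EdU, with area and p21 both above the untreated 95th percentiles. Multiplying that fraction by the cell count gives me the burden per dish.

I'll also run propidium iodide with RNase, set 2C from untreated cells, and record the fraction and number above 4C. Normal stromal cells may mostly arrest at 2C or 4C, so imaging will carry the conclusion if few are polyploid.

The evidence comes mainly from colon cancer cells, so I need my own check. I'll use the kit separately. Agreement after doxorubicin alone, with only the stain collapsing after bafilomycin, would point to interference.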